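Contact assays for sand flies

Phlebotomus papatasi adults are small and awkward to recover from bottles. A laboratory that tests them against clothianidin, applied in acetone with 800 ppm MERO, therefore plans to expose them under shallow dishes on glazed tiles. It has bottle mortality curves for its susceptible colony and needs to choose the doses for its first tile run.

Bottle doses transfer roughly by area for insecticides in plain acetone, but those requiring MERO can be 10 to 200 times weaker on tiles. A series centred on the bottle dose may therefore kill almost nothing. Clothianidin is also much more sensitive to MERO concentration on tiles, so fix that first. Start near 2000 ppm, checking survival with MERO alone. Then test the colony in fivefold steps from 500 to about 0.006 mg/m². This guidance rests on limited mosquito evidence, so confirm the sand fly curve on independently coated batches.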